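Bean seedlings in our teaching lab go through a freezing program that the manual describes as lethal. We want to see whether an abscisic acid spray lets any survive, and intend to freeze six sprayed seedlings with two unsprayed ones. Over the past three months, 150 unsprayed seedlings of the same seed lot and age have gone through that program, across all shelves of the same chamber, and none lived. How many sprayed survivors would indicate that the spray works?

Start by counting the untreated seedlings behind the word "lethal", because that count determines how much survival could have gone unseen. If each seedling independently survives with probability s, all n die with probability (1 − s)^n. Setting this equal to 0.05 and solving gives the one-sided 95% upper limit, s = 1 − 0.05^(1/n).

When a claim rests on one seedling, the limit is 95%. Sprayed survivors could then be entirely natural, and the design would need a full control group sized for some to live.

Here n is 150, all recent and from the same setup, so the limit is about 2%. At that rate, an inert spray leaves two or more of six alive with probability 1 − 0.98^6 − 6(0.02)(0.98^5), or about 0.006. It leaves at least one alive with probability 1 − 0.98^6, about 0.11.

The intended design is therefore sound. Allocate the seedlings randomly and run it. If both unsprayed seedlings die as usual, read two or more sprayed survivors as evidence of protection.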